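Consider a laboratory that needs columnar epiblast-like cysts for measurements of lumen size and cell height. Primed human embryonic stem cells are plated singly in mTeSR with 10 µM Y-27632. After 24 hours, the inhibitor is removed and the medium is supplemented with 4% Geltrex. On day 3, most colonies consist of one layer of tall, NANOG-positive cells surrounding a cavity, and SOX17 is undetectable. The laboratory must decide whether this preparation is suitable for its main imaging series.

A culture schedule should be judged against the tissue required. Waiting a day before adding a matrix overlay causes trouble when the intended product is primordial germ cell-like cells, induced without added BMP4. That application calls for an overlay about 2 hours after plating, with the ROCK inhibitor retained until 24 hours, and it produces irregular cysts of mixed lineage.

Here the intended product is the epiblast-like cyst itself, for which the later overlay is appropriate. Tall NANOG-positive cells and an absence of SOX17 fit that identity. Bringing the overlay forward would encourage other lineages and complicate the measurements.

The laboratory should therefore proceed with its existing schedule. It should plate with Y-27632, change at 24 hours to inhibitor-free medium containing 4% Geltrex mixed cold, and renew that medium daily. Fixing every batch at the same age and measuring each cyst through its widest plane keeps the series comparable. Because this schedule can also yield squamous amniotic tissue, flattened ISL1-positive colonies should be recorded separately.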